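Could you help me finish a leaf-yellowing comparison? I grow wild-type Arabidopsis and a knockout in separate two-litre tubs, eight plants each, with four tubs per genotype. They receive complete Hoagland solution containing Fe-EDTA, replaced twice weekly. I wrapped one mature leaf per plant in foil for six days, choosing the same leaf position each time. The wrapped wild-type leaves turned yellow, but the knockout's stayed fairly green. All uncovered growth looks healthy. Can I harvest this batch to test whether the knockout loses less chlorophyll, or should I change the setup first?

Go ahead and harvest this batch.

Shared tubs need particular thought when yellowing is induced by withholding iron. Starved roots increase transporters that also carry manganese and zinc, and these metals appear to intensify chlorosis. Crowding or diluting both metals then keeps leaves greener, so that kind of experiment calls for few plants per volume and full-strength manganese and zinc.

Your plants have had regularly renewed iron throughout, and their new growth is healthy. The starvation response behind that problem is absent. You are looking at senescence in darkened mature leaves, and the usual assay will answer your question.

1. Collect each wrapped leaf and an uncovered leaf of nearly the same age. The uncovered leaves will show whether the knockout is simply darker to begin with.
2. Punch the same area from each, avoiding the midrib, and record the plant and tub.
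3. Grind the discs in a known volume of pure acetone. Keep the tubes capped and dark until the tissue is colourless, then spin down the debris.
4. Using a glass or quartz cuvette and an acetone blank, read absorbance at 661.6 and 644.8 nm.
5. Obtain total chlorophyll in µg/ml from 7.05 × A661.6 + 18.09 × A644.8. Multiply by the extract volume and any dilution factor, then divide by the area punched.
6. Divide the wrapped value by the uncovered value for each plant, and average these ratios within each tub.
7. Compare genotypes using the tub means, and report the difference with a confidence interval alongside the absolute chlorophyll values.

If the knockout's ratio is clearly higher, you can conclude that it retains more chlorophyll during six days of darkening. There is no reason here to thin the plants or adjust their micronutrients.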